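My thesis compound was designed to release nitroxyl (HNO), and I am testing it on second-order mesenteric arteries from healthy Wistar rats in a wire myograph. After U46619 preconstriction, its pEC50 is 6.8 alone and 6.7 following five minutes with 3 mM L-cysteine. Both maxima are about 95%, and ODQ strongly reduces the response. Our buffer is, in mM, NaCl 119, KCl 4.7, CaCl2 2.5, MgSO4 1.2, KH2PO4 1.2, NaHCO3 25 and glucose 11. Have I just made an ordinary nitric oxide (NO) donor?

Most people would compare those pEC50 values, find no difference and settle on NO. However, Angeli's salt, the standard HNO donor, could give you the same picture. Your buffer lacks a metal chelator, and under those conditions 3 mM cysteine may barely affect it in healthy rat mesenteric arteries, even when added just minutes before. EDTA brings the inhibition back. Copper-driven conversion of HNO to NO is the suspected reason, but it has not been established. ODQ cannot decide the matter because it suppresses responses to both species.

Describe the present result as inconclusive in your thesis, give the recipe, and do the following.

1. Remake the Krebs with 26 µM EDTA and use it from start to finish.
2. Obtain four complete curves: your compound alone, Angeli's salt alone, and each after five minutes with 3 mM cysteine. The case for EDTA rests on a single donor in this artery, and metal contamination varies, so let Angeli's salt show whether that amount suffices.
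3. Repeat that control for each experimental group. A large shift in diabetic arteries would not vouch for your healthy ones.
4. In separate rings, apply 100 µM hydroxocobalamin for 15 minutes before your compound or DEA/NO. Expect DEA/NO to move about four- to eightfold. This probes NO but says nothing about whether cysteine is working.
5. Subtract the pEC50 with scavenger from the control value to get ΔpEC50, then take 10^ΔpEC50 for the fold shift. Report ΔpEC50 and the change in maximum with confidence intervals. A rightward shift counts even with full relaxation, and so does a depressed maximum without a shift.

Should cysteine inhibit both donors, HNO is supported, though unproven, as sulfide donors can be inhibited too. Should only Angeli's salt be affected, extracellular HNO becomes unlikely for your compound. If neither changes, the assay still needs fixing.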